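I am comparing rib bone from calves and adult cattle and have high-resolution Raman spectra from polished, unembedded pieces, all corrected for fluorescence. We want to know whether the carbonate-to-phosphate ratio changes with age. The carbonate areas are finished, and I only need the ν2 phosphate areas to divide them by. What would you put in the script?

Use a peak fit, because organic matrix adds a shoulder near 393 cm⁻¹. Integrating it lowers your ratio, especially in less mineralised calf bone, and could mimic an age effect. Keep baseline anchors outside 380–410 cm⁻¹ too, or you will lose phosphate. Use roughly 375 and 500 cm⁻¹.

Between these, fit five non-negative Gaussians: one organic, bounded at 388–397 cm⁻¹, and four phosphate, starting at 420, 430, 450 and 460 cm⁻¹ with capped widths. Establish shapes on the mean spectrum, then fit each measurement. Divide carbonate by the sum of the four phosphate areas only.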